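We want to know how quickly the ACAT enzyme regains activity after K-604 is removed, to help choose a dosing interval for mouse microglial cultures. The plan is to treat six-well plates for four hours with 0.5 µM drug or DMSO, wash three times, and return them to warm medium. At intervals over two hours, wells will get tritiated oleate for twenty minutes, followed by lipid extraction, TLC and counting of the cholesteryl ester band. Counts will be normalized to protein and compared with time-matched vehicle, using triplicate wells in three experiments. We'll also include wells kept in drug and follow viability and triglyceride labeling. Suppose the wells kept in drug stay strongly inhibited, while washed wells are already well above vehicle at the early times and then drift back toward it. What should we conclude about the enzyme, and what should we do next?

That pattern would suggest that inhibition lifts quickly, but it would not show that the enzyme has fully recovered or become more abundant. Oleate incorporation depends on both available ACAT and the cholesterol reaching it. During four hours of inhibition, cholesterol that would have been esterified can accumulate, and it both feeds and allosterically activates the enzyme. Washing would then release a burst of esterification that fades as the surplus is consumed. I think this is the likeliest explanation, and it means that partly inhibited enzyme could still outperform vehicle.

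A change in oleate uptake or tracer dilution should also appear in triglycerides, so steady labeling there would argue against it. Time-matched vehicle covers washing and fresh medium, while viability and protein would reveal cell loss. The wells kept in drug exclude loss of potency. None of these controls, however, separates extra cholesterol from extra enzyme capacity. To separate them, we need to set the cholesterol supply ourselves, which is hard to guarantee in a living cell. Dissolving the membranes in a mild detergent and adding micelles with a large, fixed amount of cholesterol should make the earlier buildup negligible. The useful question is then whether a sample known to be inhibited still looks inhibited after that treatment, since some drug could come off on dilution. Your wells kept in K-604 provide exactly that sample, so process them first and require strong inhibition before trusting any washout points.

For now, conclude that esterification rebounds and that the extent of enzyme recovery is unknown. Next, lyse treated and vehicle wells across the same two hours, incubate them briefly with the micelles and labeled oleoyl-CoA, and count the ester band, checking that product is proportional to time and protein. The time at which treated lysates approach matched vehicle estimates how long inhibition outlasts the drug's removal, and that is the figure to carry into your dosing schedule.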